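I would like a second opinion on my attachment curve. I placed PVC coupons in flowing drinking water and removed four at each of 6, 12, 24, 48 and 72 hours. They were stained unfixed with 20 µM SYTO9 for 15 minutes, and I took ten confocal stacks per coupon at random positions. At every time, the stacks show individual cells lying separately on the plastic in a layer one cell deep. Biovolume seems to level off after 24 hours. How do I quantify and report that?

Most people would threshold the stacks, count the bright voxels and plot biovolume against time, and that is the right approach here. It becomes misleading when cells form clusters whose interiors remain unstained, allowing growth to go unseen. Your cells lie separately in a single layer, so each is directly exposed to the dye and there are no cluster interiors to miss.

1. Confirm that laser power, detector gain and voxel size were the same throughout, and that each stack spans the full depth of the attached cells.
2. Set a threshold using a stained sterile coupon to account for background from the PVC. Apply the same rule to all stacks, and overlay a few masks on the raw images to see that they follow the cells.
3. For each field, calculate biovolume per area as foreground voxels × voxel volume ÷ imaged area. Express it in µm³ per µm², and keep empty fields in the data.
4. Average the ten fields to obtain one value per coupon. Your sample size is four at each time, because fields on one coupon are not independent replicates.
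5. Plot all coupon values against time, with their means and 95% confidence intervals.
6. Fit a slope to the values from 24 to 72 hours and report its interval. Compare that interval with the smallest increase that would matter to you, and mention that you chose this window after seeing the curve.

If the interval excludes a meaningful rise, report that attached biovolume levelled off over that period. If it is wide, say that the data cannot distinguish a plateau from slow accumulation. Describe the result as net accumulation, since it combines arrival, division and detachment, and limit the conclusion to the three days you observed. Your existing stacks are suitable for this analysis.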